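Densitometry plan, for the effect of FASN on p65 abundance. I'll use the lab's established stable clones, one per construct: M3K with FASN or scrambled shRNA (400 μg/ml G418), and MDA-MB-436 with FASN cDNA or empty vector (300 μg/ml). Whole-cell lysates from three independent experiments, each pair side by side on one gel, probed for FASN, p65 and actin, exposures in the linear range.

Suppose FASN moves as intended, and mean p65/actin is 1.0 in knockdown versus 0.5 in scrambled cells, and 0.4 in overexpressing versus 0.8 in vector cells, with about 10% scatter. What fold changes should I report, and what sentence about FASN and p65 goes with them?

Let's put each line over its own control. In M3K we have 1.0 divided by 0.5, so knockdown doubles p65. In MDA-MB-436 we have 0.4 divided by 0.8, so overexpression halves it. Each pair shares a gel, the exposures are linear, and both changes are well beyond 10% scatter. We keep the comparisons within pairs, since the two lines have different backgrounds.

Now we ask whether we just picked odd clones. With one clone per construct, our three experiments repeat the measurement on the same cells, and a clone can differ in a protein's level for reasons unrelated to its construct. With only one pair, that would weigh heavily. Here, though, clonal quirks would have to produce twofold shifts in two separate backgrounds, each opposite to the FASN change, using two different kinds of manipulation. That is possible, but a FASN effect is the simpler explanation. G418 is matched within each pair, so the drug itself is a poor candidate. Long-term adaptation to altered FASN may contribute, which means we are describing steady-state abundance without claiming a direct mechanism.

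Could actin be moving instead? It would have to halve with knockdown and double with overexpression at equal protein loading. That is unlikely, and we would see it on the blots.

So we report a 2.0-fold level with knockdown and a 0.5-fold level with overexpression, each with its spread across the three paired experiments, and state in the methods that there was one clone per construct. Our sentence can read: "Stable FASN knockdown doubled p65 protein in M3K cells, whereas FASN overexpression halved it in MDA-MB-436 cells, relative to matched controls, supporting negative regulation of total p65 abundance by FASN in these lines."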